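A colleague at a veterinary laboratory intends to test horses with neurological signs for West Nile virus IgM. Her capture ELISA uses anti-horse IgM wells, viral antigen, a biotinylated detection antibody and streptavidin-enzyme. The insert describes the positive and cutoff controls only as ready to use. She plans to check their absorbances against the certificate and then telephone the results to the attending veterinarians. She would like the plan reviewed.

The words "ready to use" say nothing about whether these controls need the same reagents as a horse's serum. In one chikungunya kit built this way, the controls develop without antigen or detection antibody, so lots with weak detection antibody pass while true positives read negative.

She can check her own kit by running its controls and a confirmed weak positive horse serum with everything present, then with antigen omitted, then with detection antibody omitted. If the controls stay bright where the serum fades, they cannot vouch for the missing reagent. If they fade both times, they do monitor those steps.

In either case, an independently confirmed West Nile IgM horse serum belongs on every plate, at the cost of a few wells. Each new lot should also face several known positives of graded strength, since an insensitive kit can detect one serum and miss most others.

She should telephone negatives only from a lot that passes that panel and a plate on which all controls, her own included, pass. Otherwise she should retest with another lot or assay.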